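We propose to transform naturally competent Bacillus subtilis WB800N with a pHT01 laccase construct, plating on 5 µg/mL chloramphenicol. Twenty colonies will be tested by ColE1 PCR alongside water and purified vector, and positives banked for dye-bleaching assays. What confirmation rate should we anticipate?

Review: Neither control contains the strain itself. A stock can generate a signal unaided, which is then assigned to the treatment. Fly geneticists see this pattern when a line meant only to activate a transgene halts the removal of nerve connections on its own, for reasons still unknown.

Here the host supplies the PCR target. Expect nearly 100% positives, however many clones really hold free plasmid, and so a risk of banking poor producers.

WB800N carries an integrated pBR322 derivative with ColE1, bla, partial tetA and disrupted cat. Your vector can also recombine there and confer resistance without persisting as a plasmid. Please substitute the markerless host KO7, or add minipreps after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Bank only clones with free plasmid and the vector's complete digest pattern, both absent from untransformed WB800N.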